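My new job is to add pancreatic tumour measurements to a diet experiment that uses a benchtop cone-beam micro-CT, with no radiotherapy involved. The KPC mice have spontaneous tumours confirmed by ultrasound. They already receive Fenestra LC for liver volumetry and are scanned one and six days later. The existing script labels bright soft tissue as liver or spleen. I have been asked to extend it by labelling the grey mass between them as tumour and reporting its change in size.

A quick extension of that script would make the tumour too small and the liver or spleen too large. It assumes that a fibrotic tumour stays grey, but spontaneous KPC tumours gradually take up Fenestra LC. After a day, some parts can rival liver. By day six the border is brightest, so a changing pattern could even masquerade as a change in size. The uptake happens in the mouse, and using a benchtop scanner will not remove it.

First, I will confirm from the records that each animal received the supplier's intravenous dose about 24 hours before its first scan. An image taken at one hour would mostly show vessels.

Second, I will check that acquisition and reconstruction match between visits. Settings of 60 kV, 0.8 mA and 1440 projections are a reference point, but our instrument needs its own settings and radiation dose measurement.

Third, I will sample liver and spleen as high references and kidney as a low one. Tumour can cover that entire range.

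Fourth, I will trace the unevenly enhanced mass by hand, guided by shape, position and ultrasound. Both bright and dull patches belong inside it. I will then subtract that outline from the liver and spleen masks.

Fifth, I will trace the day-six mass, including the rim and everything it encloses. For each visit, volume is voxel count times voxel volume, and the change is the later value minus the earlier one. Nobody should top up the contrast without looking at what remains.

Finally, at necropsy I will scan a few excised tumours alongside liver, spleen and kidney to verify uptake on this machine. The evidence behind this is sparse and descriptive, and diseased pancreas might enhance as well. I will treat my volumes as provisional until I have compared them with ultrasound and dissection.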